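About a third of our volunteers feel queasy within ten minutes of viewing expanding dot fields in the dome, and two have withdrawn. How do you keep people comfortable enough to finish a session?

Cut the amount of continuous wide-field motion, since the illusion of self-motion drives much of the nausea. Aim for trials of one or two seconds with static dots between them, and blocks of three to five minutes with a minute's rest in dim light.

If the science allows, mask the field to about 60 degrees, slow the flow, and add a fixation point and stationary frame. Avoid roll and oscillation, support the head, and run a fan. Keep these settings the same for everyone.

Screen with the short Motion Sickness Susceptibility Questionnaire and offer a brief familiarisation visit, as most people habituate. Take a 0 to 20 nausea rating after each block, pausing at about 5 and stopping if it doesn't settle. Anyone affected should recover fully before driving.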